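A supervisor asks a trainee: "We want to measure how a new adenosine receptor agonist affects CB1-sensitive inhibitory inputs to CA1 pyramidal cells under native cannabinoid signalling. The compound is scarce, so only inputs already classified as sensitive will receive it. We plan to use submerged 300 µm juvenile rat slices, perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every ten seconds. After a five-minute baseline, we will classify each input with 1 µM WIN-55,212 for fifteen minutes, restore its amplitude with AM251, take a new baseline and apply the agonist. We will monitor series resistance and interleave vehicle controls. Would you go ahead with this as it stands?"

The measurement is the amplitude of an inhibitory current, which reflects release from the stimulated axon and the postsynaptic response. An adenosine effect would appear as a change from the second baseline, so the question is whether that baseline represents a synapse with native cannabinoid signalling.

Several ordinary risks are covered. Fast perfusion at 32 °C should oxygenate a 300 µm slice well, glutamate receptor blockade removes polysynaptic excitation, and stimulation every ten seconds should cause little depression. Series resistance monitoring and interleaved vehicle controls address recording drift. Fifteen minutes of WIN-55,212 should also reveal most sensitive inputs.

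The recovery is harder to interpret. An amplitude returning to its original value looks the same whether CB1 receptors have returned to their resting state or have been blocked, and here they have been blocked. AM251 is an antagonist and inverse agonist, so it suppresses endocannabinoid action and constitutive receptor activity along with the response to WIN. Both drugs are lipophilic and leave slices very slowly, so washing would not reliably restore the starting condition.

This bears directly on the result. CB1 and adenosine A1 receptors share Gi/o pathways, so blocking one can alter the response to the other. Any action of the new compound through endocannabinoid release would be silenced and look like inactivity. Vehicle controls would carry the same blockade and could not reveal either distortion.

Classification can instead use depolarization-induced suppression of inhibition. A depolarizing step lasting a few seconds releases endogenous cannabinoid and suppresses sensitive inputs, usually with recovery within a minute or so. Several trials will be needed to distinguish suppression from the failures typical of minimal stimulation.

The plan should not go ahead as written, because it would spend the scarce compound on synapses whose CB1 signalling is disabled. Inputs should be classified by depolarization, using a pipette solution with low calcium buffering, and given the agonist after full recovery. Confirmation with WIN can follow at the end of the recording.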